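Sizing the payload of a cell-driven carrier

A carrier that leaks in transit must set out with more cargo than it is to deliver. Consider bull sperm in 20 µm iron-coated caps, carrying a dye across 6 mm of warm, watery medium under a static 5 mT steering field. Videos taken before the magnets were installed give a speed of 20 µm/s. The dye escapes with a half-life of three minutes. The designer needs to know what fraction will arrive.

First multiply the field-free speed by 1.6. Static fields of 5–10 mT can accelerate capped sperm roughly this much at unchanged beat frequency, probably because restraining the head's swing reshapes the flagellar wave. Such responses can matter as much as drag.

At 32 µm/s, a straight crossing takes about three minutes, so roughly half the dye arrives. The uncorrected speed predicts five minutes and about a third, which would lead to overloading. Because the factor is thinly supported, measure forward progress with the field on and off before fixing the payload.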